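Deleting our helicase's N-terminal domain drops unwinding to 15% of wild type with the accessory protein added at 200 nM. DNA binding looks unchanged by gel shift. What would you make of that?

My best bet is that the N-terminal domain helps recruit the accessory protein, so 200 nM no longer saturates the truncated helicase. It could also transmit the stimulation after binding, or be needed for unwinding itself, and a single concentration can't separate those.

First compare wild type and the deletion without accessory protein, then titrate it from about 25 nM to 5 µM, as solubility allows. Use initial rates, since an endpoint can hide a larger defect if wild type has already plateaued. Include accessory protein alone at the top concentration to catch duplex melting or contaminating activity.

If basal unwinding is normal and extra accessory protein restores the wild-type rate, you have weakened the interaction. If the curve levels off at a low rate, the partner binds but stimulates poorly, which points to coupling. A flat response could mean either, so follow it with a pull-down or fluorescence anisotropy. Include the isolated N-terminal domain, since binding to that would be good evidence for a direct docking site.

If basal unwinding is down just as much and fold stimulation is preserved, the defect is in the helicase itself. Measure DNA-stimulated ATPase activity, which is also useful if basal unwinding is too weak to see. Normal hydrolysis suggests poor strand separation or processivity, and a defect that worsens between roughly 20 and 60 base pairs favours processivity. Low hydrolysis would send me to gel filtration and a thermal melt to check assembly and folding.

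The gel shift argues against gross misfolding, but it only shows unchanged affinity if you titrated protein with DNA well below the Kd, ideally using your unwinding substrate. Should the deletion prove poorly behaved, move the boundary into a predicted linker. Otherwise, mutate conserved surface patches on the domain in the full-length protein, looking for a mutant that keeps basal activity and loses stimulation.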